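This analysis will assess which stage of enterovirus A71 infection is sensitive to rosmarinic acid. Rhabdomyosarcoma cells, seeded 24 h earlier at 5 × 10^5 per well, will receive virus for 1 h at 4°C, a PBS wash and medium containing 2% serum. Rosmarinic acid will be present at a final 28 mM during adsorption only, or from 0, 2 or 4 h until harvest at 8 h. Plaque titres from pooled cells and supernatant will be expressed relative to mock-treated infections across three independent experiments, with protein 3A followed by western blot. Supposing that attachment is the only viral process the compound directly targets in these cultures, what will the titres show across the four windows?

Time-of-addition experiments were developed for inhibitors that act at concentrations low enough to leave the medium and cells essentially unchanged, and that dilute to inactivity before titration. With such a compound, an attachment block would lower the titre in the adsorption-only arm and leave the later arms near mock, since 8 hours is about one replication cycle.

Rosmarinic acid at 28 mM is unlikely to meet those conditions. At about 360 g/mol, that is 10 mg/mL, whereas cells generally tolerate roughly tens to hundreds of micromolar. It is a carboxylic acid at a concentration comparable to the medium's entire bicarbonate buffer, so the pH will drop unless you neutralise it. Even then, its catechol groups oxidise in medium to give peroxide and protein-reactive quinones, with little protection from 2% serum. Dissolving that much may also require a harmful amount of solvent. Four to eight hours of exposure should injure the cells badly, and injured cells make little virus whichever viral step the compound targets.

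Carryover adds to this, because you harvest the supernatant with the cells. A thousandfold dilution of the post-adsorption samples still contains a nominal 28 µM, which could inhibit attachment in the plaque assay itself, and lower dilutions could damage that monolayer.

As written, I expect titres to fall in all four windows. The adsorption-only arm will fall through the attachment block, possibly with some injury, and the 0, 2 and 4 hour arms will fall mainly through toxicity, probably most with the longest exposure. Protein 3A will tend to fall too, falsely suggesting an effect on replication. Check whether 28 µM was intended, then use a dose that preserves pH and viability in uninfected cells over the same exposures. At a tolerated, effective dose, you should see a clear reduction for adsorption only, with the other three windows near mock.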